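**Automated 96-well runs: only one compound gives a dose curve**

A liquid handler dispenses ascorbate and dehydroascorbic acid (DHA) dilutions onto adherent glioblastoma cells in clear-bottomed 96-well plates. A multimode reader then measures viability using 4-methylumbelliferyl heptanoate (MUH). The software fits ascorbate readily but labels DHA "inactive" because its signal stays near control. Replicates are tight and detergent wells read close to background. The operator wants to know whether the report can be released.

Stain the same wells with sulforhodamine B (SRB) and count cells in parallel wells before accepting the "inactive" label. If the plates have been discarded, repeat the run.

MUH reports the summed esterase activity of a well, whichever instrument reads it. With DHA, that signal can barely move while cell protein falls to around half of control. Greater activity in the remaining cells is a possible but untested explanation. Precise dispensing, a good detergent control and a convincing ascorbate curve leave this problem undetected.

1. Seed separate 24- and 48-hour plates, keeping untreated wells within the linear range of both assays. Include cell-free blanks.
2. Image the counting wells before dosing and at intervals afterward.
3. At each endpoint, wash the assay wells with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red. Incubate for up to an hour at 37 °C, then read at 355 nm excitation and 460 nm emission.
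4. Wash twice with cold PBS at once. Fix with 10% trichloroacetic acid at 4 °C for 30 minutes, give four water rinses and dry.
5. Apply 0.4% SRB in 1% acetic acid for 10–30 minutes. Remove unbound dye with 1% acetic acid and dry again.
6. Dissolve the stain in 10 mM Tris base. Subtract absorbance at 620 nm from that at 520 nm.
7. Calculate 100 × (treated − blank) / (untreated − blank) for each assay, and report both at every dose.

If SRB and counts fall under a flat MUH curve, relabel DHA as active and rank it against ascorbate using those readouts. Any claim of killing also needs a dead-cell stain.

Evidence for this gap comes from a few glioblastoma lines in larger wells, so measure its size in your format. Return to MUH alone once it matches counts for your compound, doses and cells.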